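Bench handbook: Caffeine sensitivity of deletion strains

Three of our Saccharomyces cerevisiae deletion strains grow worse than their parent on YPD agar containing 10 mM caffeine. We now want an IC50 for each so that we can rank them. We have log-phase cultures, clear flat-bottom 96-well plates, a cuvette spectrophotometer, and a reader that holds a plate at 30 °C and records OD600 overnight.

1. Plan for a starting OD600 near 0.01, based on the cuvette reading. Yeast sink and multiply where they land, and the beam samples only part of the floor, so reproducible readings need an unbroken lawn. A thousand founders look sufficient on paper, with 3% sampling error, but they grow into scattered microcolonies whose positions make identical wells read differently.

2. Confirm the density first. Try 0.003, 0.01 and 0.03 in at least four wells each, and adopt the lowest with both matching curves and even coverage. The suggested density and volume come from one laboratory and may need adjusting here.

3. Prepare ten twofold caffeine dilutions in YPD, plus a caffeine-free control. The highest final concentration is 20 mM, twice the agar dose, so the double-strength series begins at 40 mM.

4. Combine 100 µL of each solution with 100 µL of double-strength cells, normally OD600 0.02. Pipette gently three to six times to spread them. Keep the full 200 µL, because shallower wells develop mounds at the center and edges.

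5. Switch shaking off, as it can clump cells, and read every 20 minutes.

6. Look at the well bottoms the next day, including caffeine wells that grew. Raise the inoculum if you see colonies, add volume or read less often if you see mounds, and mix more gently and thoroughly if centers are bare.

7. Take every OD at the time the untreated parent leaves exponential growth, usually 16–20 hours. Divide by each strain's own untreated value to allow for its baseline growth.

8. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where y is normalized OD, x is log10 concentration and H is the slope. Avoid fitting growth rates, because strongly inhibited wells provide none. A one-day assay may still miss slight resistance.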